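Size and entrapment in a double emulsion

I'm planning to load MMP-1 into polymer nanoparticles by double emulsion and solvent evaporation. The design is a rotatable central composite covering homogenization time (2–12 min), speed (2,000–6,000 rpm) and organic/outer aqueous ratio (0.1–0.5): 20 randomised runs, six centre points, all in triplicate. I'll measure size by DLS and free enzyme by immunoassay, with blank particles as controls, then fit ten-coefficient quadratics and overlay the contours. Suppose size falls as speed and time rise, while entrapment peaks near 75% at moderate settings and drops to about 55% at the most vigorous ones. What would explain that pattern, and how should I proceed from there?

Your 20 runs contain 15 distinct settings for ten coefficients, which raises the question of whether a quadratic can be trusted between them. Here it reasonably can. Each factor has five levels, five degrees of freedom remain for lack of fit, and the centre points estimate pure error. A steady decline and one broad peak are shapes that quadratics handle well, and you will be interpolating near the best-supported part of the design.

The pattern is the usual double-emulsion trade-off. Faster, longer homogenization makes smaller droplets and hence smaller particles. Moderate mixing forms a stable emulsion that retains the enzyme, whereas very gentle mixing leaves coarse, unstable droplets. Vigorous mixing ruptures the inner aqueous droplets and shortens the escape path, so MMP-1 leaks into the outer water before the polymer hardens.

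Overlay the contours and choose the mildest settings that meet your size target while keeping entrapment near 75%, using the fitted phase-ratio effect to refine the choice. Then make three fresh batches there, compare them with the prediction intervals, and move on to release and activity testing.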